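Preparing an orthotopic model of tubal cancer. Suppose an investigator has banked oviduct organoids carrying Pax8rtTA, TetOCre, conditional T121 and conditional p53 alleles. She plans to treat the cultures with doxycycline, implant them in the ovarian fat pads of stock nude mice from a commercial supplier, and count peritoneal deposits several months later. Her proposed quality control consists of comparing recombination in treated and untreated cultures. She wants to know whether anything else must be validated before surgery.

The scope of validation depends on which cells contain the driver and its targets. In a mouse bred to carry Pax8rtTA;TetOCre, thymic epithelium recombines without doxycycline, even if the oviduct remains unrecombined. When the target is T121, such mice develop a lethal enlargement of the thymus. Experiments in animals that inherit this driver with a cancer allele therefore call for thymus samples from both treated and untreated groups.

Here the recipients are stock nude mice. Their own tissues contain neither Cre nor a conditional allele, so they have nothing to recombine. Validating the organoids is sufficient, and the work follows the ordinary sequence.

First, thaw and expand the line, confirm its genotype, and test it for mycoplasma. Split it into parallel cultures, adding doxycycline to one and leaving the other in drug-free medium.

Second, extract DNA from both cultures and use PCR to distinguish the recombined and unrecombined forms of each conditional allele. Test every locus, since alleles recombine at different rates. Confirm T121 expression in the treated culture by immunostaining or immunoblotting. If recombination is poor, adjust the induction and test again before using any animals.

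Third, prepare comparable amounts of viable, validated material for each recipient, and implant it in the ovarian fat pad under approved anesthesia and analgesia. The hosts need no doxycycline, because recombination is permanent and passes to daughter cells.

Fourth, follow body condition and abdominal swelling until the scheduled or humane endpoint. Collect the graft site, omentum and visible deposits, and confirm the tumors histologically. Describe the result as spread in hosts lacking normal T cell immunity.

The investigator should keep her quality control as proposed and book the surgery once the cultures pass.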